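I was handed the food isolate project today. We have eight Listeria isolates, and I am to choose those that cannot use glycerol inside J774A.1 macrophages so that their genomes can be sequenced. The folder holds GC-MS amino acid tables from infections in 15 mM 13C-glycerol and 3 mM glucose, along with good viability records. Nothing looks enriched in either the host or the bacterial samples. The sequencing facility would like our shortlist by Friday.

I could list all eight, but why would a bacterial defect leave the macrophages unlabelled as well? More likely the tracer never arrived. That glucose was presumably there to keep the cells alive, yet 2.5 mM can be enough to wipe out glycerol labelling in this line. The evidence for that is narrow, so I will retain the old mixture as a wild-type comparison.

I need new infections. I will raise the cells on normal medium, then wash and move them into glucose-free RPMI with 20 mM [U-13C3]glycerol and 2 mM glutamine as I add bacteria. They will get no more glucose, and I will collect them around hour six to limit the damage. Glucose-fed wells will give me reference values for viability and bacterial numbers.

Every batch needs the wild type. An isolate makes my shortlist only if it grows but stays unlabelled while its host cells and the wild type take up label. I will look hardest at triply labelled aspartate, since alanine can be imported. Sequencing will have to wait.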